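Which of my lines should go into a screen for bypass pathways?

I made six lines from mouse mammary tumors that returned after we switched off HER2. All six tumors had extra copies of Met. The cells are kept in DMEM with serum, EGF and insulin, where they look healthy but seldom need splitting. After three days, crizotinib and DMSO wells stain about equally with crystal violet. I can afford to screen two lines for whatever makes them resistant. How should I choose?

Hold off, because you haven't shown resistance. Met-amplified cells can still need the ligand HGF despite serum, EGF and insulin, and idle controls leave little growth to inhibit.

Rederive from viably frozen tumor if possible, with 250 ng/mL HGF from first plating. Test vehicle and 500 nM crizotinib, each with and without HGF, for three days. Compare doublings, log2(final count/starting count), at matched HGF levels. Screen only lines that keep dividing while the drug suppresses phospho-Met. Labs report mixed results on HGF dependence, so check all six.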